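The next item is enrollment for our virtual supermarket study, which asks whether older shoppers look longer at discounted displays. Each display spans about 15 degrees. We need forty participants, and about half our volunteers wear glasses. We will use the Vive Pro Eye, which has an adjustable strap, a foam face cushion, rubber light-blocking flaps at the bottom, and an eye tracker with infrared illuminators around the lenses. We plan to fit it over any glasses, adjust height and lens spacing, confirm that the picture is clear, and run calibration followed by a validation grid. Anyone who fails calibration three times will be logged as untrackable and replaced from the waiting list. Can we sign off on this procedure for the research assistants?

Your displays are forgiving targets. A gaze error of two degrees matters little across 15, and the validation grid should catch larger distortions from spectacles. The replacement rule matters more, because glasses become commoner with age, so avoidable failures could change who ends up in your sample.

What could make someone fail three times despite reporting a clear picture? Strong prescriptions or reflections might, but those are largely real limits of the tracker. Poor alignment is already covered by your adjustments. That leaves conditions inside the headset, where the cushion and flaps enclose warm skin beside cooler lenses.

Suppose that space holds 150 milliliters of air. At ordinary room humidity, another one or two milligrams of water would bring it to the dew point of a room-temperature lens. Fifty square centimeters of facial skin, plus the eyes, can supply roughly that in a minute. Leaks slow the buildup, but cold optics probably take ten minutes or more to warm. Moisture could therefore win, with the picture clear during fitting and haze forming just as calibration begins. Glasses add surfaces and obstruct airflow, and slight misting could blur the infrared reflections the tracker uses.

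Three quick retries would all fall within that same window, making a temporary problem look like an untrackable person. The flaps could also cause repeated failure directly, if a spectacle frame pushes one inward over the lower illuminators. Those sit outside the viewing area, so the picture could still look fine. I cannot tell how often either will happen, but both are credible risks, and repeating calibration with the same fit fixes neither.

I would sign off with a short amendment. Have assistants fold the bottom flaps outward when fitting, clear of the glasses and illuminators, so that air can circulate, doing this for everyone to keep viewing conditions alike. After any failed calibration or validation, have them remove the headset, clear any mist from both sets of lenses, and refit it before trying again. Only three failures with fresh fittings should send you to the waiting list.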